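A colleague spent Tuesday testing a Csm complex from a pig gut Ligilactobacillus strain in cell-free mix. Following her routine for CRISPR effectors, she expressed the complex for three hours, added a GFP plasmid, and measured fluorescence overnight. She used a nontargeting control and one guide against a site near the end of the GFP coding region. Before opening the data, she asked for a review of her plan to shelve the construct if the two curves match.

Matching curves would not justify shelving it. The main weakness is the three-hour wait. That habit pays off with Cascade, but an active type III-A complex can lose all evident repression after pre-expression. Csm might struggle to keep pace with new transcripts in aging extract, though that idea is untested.

If the result is negative, she should first repeat with 1 nM effector plasmid and 0.5 nM reporter added together, along with any polymerase plasmid and inducer. Reading should begin immediately and last 16 hours at 29°C.

Her lone late target could also hide activity. The repeat should include several early targets whose flanks cannot pair with the crRNA tag, and a template-strand control. She should subtract the mix-only signal from each endpoint, divide by the similarly corrected nontargeting value, and compare three independent experiments with Welch's t-test.

Neither preference has broad support yet. With a working guide, she can check timing herself by running both schedules against their own nontargeting controls. Continued failure would still leave the system's activity an open question.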